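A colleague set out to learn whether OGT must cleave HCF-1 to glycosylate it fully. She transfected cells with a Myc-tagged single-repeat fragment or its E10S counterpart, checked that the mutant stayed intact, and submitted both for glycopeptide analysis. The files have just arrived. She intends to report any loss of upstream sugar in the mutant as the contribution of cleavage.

Upstream glycosylation in such samples reflects how OGT binds the repeat, so a loss need not implicate cleavage. Substituting glutamate 10 strengthens binding in vitro and probably ties up the enzyme in cells, although that is unproven.

She should prevent docking with alanines at threonines 17, 19, 21 and 22, preserving the glutamate, and back this up by deleting the repeat. If both remain uncut and normally glycosylated across replicates, any E10S deficit is an artifact. If both shift, either cleavage or recruitment could be responsible.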